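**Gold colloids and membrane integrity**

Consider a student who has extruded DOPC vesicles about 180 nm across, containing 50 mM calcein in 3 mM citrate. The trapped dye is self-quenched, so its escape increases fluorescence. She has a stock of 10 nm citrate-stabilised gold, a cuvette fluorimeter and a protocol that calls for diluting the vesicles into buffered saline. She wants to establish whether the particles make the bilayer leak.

Run the assay in sucrose as well as NaCl, with a particle-free blank for each. The choice of osmolyte can determine the answer. Gold of this size causes rapid release in 100 mM NaCl, but in low salt it clusters on the bilayer and bends it with negligible release. Because salt alone leaves vesicles sealed, a saline blank gives no warning of the combined effect.

1. Remove unencapsulated dye by size exclusion into buffered sucrose.
2. Adjust both media to the measured internal osmolarity, with identical buffer and pH.
3. Follow all four cuvettes over time, using a single vesicle batch and one gold-to-lipid ratio.
4. Add Triton, and express release as 100 × (F − Fblank)/(FTriton − Fblank). Here F is the sample reading, FTriton is its reading after lysis, and Fblank is the corresponding medium's blank.
5. Test for protection by sucrose by omitting both osmolytes, with a further blank for osmotic leakage.

Leakage seen only in NaCl is reported as salt-dependent, while leakage in both media does not require added salt. Direct evidence for the salt effect is narrow and its mechanism is unsettled, so repeat the comparison for other sizes, coatings, lipids or salt concentrations.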